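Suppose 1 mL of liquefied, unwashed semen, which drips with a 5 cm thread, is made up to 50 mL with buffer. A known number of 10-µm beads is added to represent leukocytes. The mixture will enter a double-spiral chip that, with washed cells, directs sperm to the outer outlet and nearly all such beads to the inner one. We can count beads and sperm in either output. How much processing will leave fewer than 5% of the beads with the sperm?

Let ci be the number of beads leaving the outer outlet on pass i divided by the number entering. If only that output is fed back, N0 beads become N0 × c1, then N0 × c1 × c2, giving

cumulative carryover = c1 × c2 × … × cn.

Each factor depends on where the beads focus. If dilution made semen equivalent to buffer, all factors would be small. However, gel-like material is thought to persist and crowd beads off the inner wall, although this remains unconfirmed. The bead stream moves into the sperm outlet, so c1 can exceed four-fifths while sperm recovery looks normal.

Raising c1 to the fourth power would then predict roughly half remaining. That also misleads, because passage apparently breaks up and discards the interfering material. The first one or two passes condition the fluid, and the much smaller later factors provide the purification.

Therefore, plan four passes at the washed-cell flow rate and measure every factor. Stop when imaging shows inward focusing and the product is below 0.05. The remaining volume, roughly 50/2⁴ ≈ 3 mL, must exceed the dead volume.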